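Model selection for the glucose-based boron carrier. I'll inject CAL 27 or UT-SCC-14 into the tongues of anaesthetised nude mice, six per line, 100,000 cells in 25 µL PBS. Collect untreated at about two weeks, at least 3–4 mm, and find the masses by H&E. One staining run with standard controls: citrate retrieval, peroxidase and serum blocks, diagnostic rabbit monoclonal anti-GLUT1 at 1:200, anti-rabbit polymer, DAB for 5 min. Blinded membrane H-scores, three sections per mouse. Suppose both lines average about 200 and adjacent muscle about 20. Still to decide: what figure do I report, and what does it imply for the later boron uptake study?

Let's draw what we are comparing: human tumour cells beside mouse muscle, stained with an antibody made for human diagnosis. Could the contrast just reflect species preference? The antibody would have to recognise mouse GLUT1 much more weakly, which is unlikely because the usual C-terminal target is highly conserved. Low staining is also what we expect in muscle, which relies largely on GLUT4. Mouse perineurium and basal tongue epithelium give us positive checks on the same slides.

Next, can we turn 200 over 20 into tenfold selectivity? An H-score adds up percentages of cells weighted by intensity grades, and DAB intensity is not proportional to transporter number. The gap comfortably supports a difference in expression, but its ratio has no quantitative meaning for uptake. Boron accumulation also depends on perfusion, competing glucose, other transporters and retention.

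So we report a membrane H-score of about 200 out of 300 for each line, against about 20 for adjacent muscle. We average the three sections within each mouse and show the spread across six mice per line. Both lines are strongly GLUT1-positive and suitable for the uptake study, and this stain gives us no reason to prefer either. We can choose on tumour take, consistency of growth and tolerability, or carry both forward. That study should then measure boron directly in tumour, blood, muscle and normal oral mucosa to establish the actual delivery and selectivity.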